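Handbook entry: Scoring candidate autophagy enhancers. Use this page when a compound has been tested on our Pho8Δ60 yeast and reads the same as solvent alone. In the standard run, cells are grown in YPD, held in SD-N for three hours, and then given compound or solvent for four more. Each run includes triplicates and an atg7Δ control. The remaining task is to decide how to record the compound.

SD-N lacks nitrogen, so these cells have nearly stopped dividing before dosing. Growth can mask induction by diluting the reporter in fed cultures, but that does not apply here, and no hydroxyurea arrest is needed.

1. Divide activity by protein content, because extraction yields vary.
2. Confirm that solvent-treated cells clearly exceed atg7Δ, which shows that the assay detected autophagy.
3. Compare compound with solvent across replicates, since solvent can itself affect activity.
4. If they agree, record "no detectable enhancement during starvation," because that is the condition tested.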